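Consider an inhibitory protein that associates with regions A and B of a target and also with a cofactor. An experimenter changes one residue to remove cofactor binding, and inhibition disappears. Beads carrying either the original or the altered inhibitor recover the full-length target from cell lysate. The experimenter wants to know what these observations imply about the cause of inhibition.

Start with how a band arises. Target is detected if enough remains attached through washing. Let a equal 1 when the contact at A holds and 0 when it fails, and define b likewise. If either contact is sufficient, detection follows this rule:

Full-length band = max(a, b).

A positive result thus fits three states: (1, 1), (1, 0) and (0, 1). Blaming the cofactor alone requires the first, but the observation cannot distinguish it from the others.

Deleting a region forces its term to zero, which gives two more equations:

Band without B = max(a, 0) = a.

Band without A = max(0, b) = b.

The central procedure follows directly. Test both inhibitors against both deletions and the full-length target at comparable expression. Binding by the original inhibitor verifies that each contact suffices, and the mutant lanes then reveal a and b. Those values belong to a particular construct, so use the one whose inhibition was measured.

The equations say nothing about function, which needs three further tests. First, disable each contact on the inhibitor. If inhibition persists without B, that contact is dispensable, but both A and the cofactor remain possible causes. Second, separate those causes with truncations, recording binding and inhibition for each. Inhibition without cofactor binding argues against simple titration for that fragment, while target binding need not guarantee inhibition. Third, delete the suspected target region and look for lost sensitivity in a matched background with measurable baseline activity. An unrelated process sharing the machinery controls for general disruption.

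Only a = b = 1 permits attribution to the cofactor interaction. If either is zero, two interactions vanished together, and either or both may be required. If they were never measured, only dependence on the residue is established.

This binary description is a simplification. Zero means below detection, and one establishes neither normal affinity nor direct contact. With a single binding site, the rule reduces to band = a, and the ambiguity disappears.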